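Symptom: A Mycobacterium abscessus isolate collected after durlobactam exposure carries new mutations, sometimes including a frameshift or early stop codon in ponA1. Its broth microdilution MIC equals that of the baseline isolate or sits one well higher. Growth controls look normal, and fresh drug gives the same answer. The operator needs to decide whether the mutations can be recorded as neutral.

Likely cause: Broth can conceal durlobactam resistance. Cells without working PonA1 may grow at 128 mg/L on agar yet look almost like their parent in liquid. Nobody knows why, and extra broth replicates will not uncover the difference.

Remedy: Retest the pair by agar dilution.

1. Pour 7H10 agar into 48-well plates, with drug-free wells and doubling concentrations from about 1 to 128 mg/L or higher.
2. Spot 15 µL of each isolate and a susceptible reference, all at OD600 0.05.
3. Incubate for five days at 37 °C, then find the lowest concentration that prevents visible growth. Validate the temperature and endpoint locally.
4. Divide the later MIC by the baseline MIC. An independently repeated ratio of four or more indicates reduced susceptibility.

Do this even when ponA1 is intact, because other resistant mutants also escape broth testing.

Interim report: Write "Broth testing cannot exclude resistance." For a disrupted gene, add that PonA1 loss causes high-level resistance on agar in laboratory strains, with unknown consequences for patients.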